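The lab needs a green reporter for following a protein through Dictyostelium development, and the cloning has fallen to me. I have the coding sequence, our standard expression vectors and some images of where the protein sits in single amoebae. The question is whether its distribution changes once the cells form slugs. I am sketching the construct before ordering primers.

Most people would append mNeonGreen and check growing cells. However, that leaves its C-terminus exposed, and such reporters can pass the check yet lose most of their brightness in slugs. I will put mNeonGreen first, followed by a linker and my protein. If my protein needs its N-terminus untouched, I will append Achilles instead.

Support for this rule is narrow, and other groups' experience is mixed. I will therefore compare both orders against an Achilles fusion, changing nothing else, and see what fraction of each one's growing-cell signal remains in slugs.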